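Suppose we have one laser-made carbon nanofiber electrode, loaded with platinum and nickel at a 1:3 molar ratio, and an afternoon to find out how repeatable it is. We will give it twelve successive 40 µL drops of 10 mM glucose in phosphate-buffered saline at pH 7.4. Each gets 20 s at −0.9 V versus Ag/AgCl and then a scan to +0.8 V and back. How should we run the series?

Run those drops back to back and the oxidation current will fall, although the glucose is identical. You might expect that strong negative pulse to refresh the surface each time, but the decline happens despite it. So add one step. When each scan finishes, leave the drop where it is and hold the electrode at −0.2 V versus Ag/AgCl for 60 seconds. That potential keeps the electrode reusable better than 0 or +0.2 V does. For all twelve drops, then, your order is pulse, scan, hold, and only then change the solution.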